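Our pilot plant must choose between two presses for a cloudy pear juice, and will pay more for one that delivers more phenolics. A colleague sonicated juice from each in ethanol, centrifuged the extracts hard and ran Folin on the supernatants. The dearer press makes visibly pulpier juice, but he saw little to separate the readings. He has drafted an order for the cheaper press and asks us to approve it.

Hold the order until both juices have been assayed with their solids present during the reaction. Centrifuging first can remove up to roughly a third of the Folin response, even after sonication. The pulpier juice may have lost more, concealing an advantage.

Resuspend fresh extracts, complete the reaction, then filter through 0.22 μm Nylon 66 and read promptly at 760 nm, treating standards and blanks likewise. The effect in pear is uncertain, so run centrifuged portions alongside. Base the purchase on the whole-extract values, remembering that Folin also registers other reductants.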